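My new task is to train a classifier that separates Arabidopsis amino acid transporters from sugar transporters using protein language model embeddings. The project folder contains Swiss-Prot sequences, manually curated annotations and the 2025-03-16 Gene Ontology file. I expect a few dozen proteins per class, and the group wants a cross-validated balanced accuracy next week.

The usual first move is to gather all is_a descendants and trust the curated annotations. But a wrong link between terms survives every evidence filter. Here, glutamate-gated ion channels (GO:0004970) sit beneath amino acid transporters (GO:0015171), despite conducting inorganic ions.

So I'll check every contributing definition in both classes for actual movement of the substrate. I'll cut that branch and any others that fail, then collect proteins directly annotated to the surviving terms. Accuracy may barely change, so a good score won't tell me whether my labels are right.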